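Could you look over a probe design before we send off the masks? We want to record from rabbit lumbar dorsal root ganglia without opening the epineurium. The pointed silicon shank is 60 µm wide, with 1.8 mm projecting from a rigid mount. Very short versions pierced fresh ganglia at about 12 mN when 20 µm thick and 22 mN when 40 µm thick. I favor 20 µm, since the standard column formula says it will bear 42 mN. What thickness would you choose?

A ganglion does not reliably hold a probe's tip in place while the force builds toward puncture. The point can skate over the curved sheath, and even when it bites, the tissue can shift. Your 42 mN assumes a pinned tip, with effective length factor K = 0.7. With a free tip, the same shank bears only about 5 mN. Contact differs on every attempt, so I would plan for that worst case.

First, check that your short versions never buckled. If they did, remeasure with stiffer ones, or your averages will reflect only the easy entries.

Second, adopt K = 2 before any safety factor, and require π²EI/(KL)² to exceed the puncture force F. Use E = 169 GPa, L = 1.8 mm and I = wt³/12, with w = 60 µm. At a given force, this demands about eight times the bending stiffness, or double the thickness.

Third, solve t = [12F(KL)²/(π²Ew)]^(1/3). Your 12 mN gives about 27 µm. Interpolating your measurements puts the force there near 15 mN, which raises the answer to about 29 µm. Repeating brings you to roughly 30 µm and 17 mN.

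Fourth, allow for force scatter and etching tolerance. I would provisionally choose 40 µm, which bears about 41 mN against your 22 mN, and check it against your highest peaks at the thinnest likely section. If that is too damaging, a 30 µm shank shortened to 1.25 mm has a similar margin. A rib or a stiffer material would also help, still calculated with K = 2.

Finally, make repeated insertions into fresh ganglia at your working angles, with synchronized force and video. A fixed slab of gel may hide the sliding. Look for a sharp force drop at puncture, and count bowing without one as buckling. Compare any failure loads with the predictions for K = 0.7, 1 and 2 to see how well your tissue restrains the tip. The supporting evidence is sparse and comes from excised ganglia, and designs sitting exactly at the calculated limit remain untested.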